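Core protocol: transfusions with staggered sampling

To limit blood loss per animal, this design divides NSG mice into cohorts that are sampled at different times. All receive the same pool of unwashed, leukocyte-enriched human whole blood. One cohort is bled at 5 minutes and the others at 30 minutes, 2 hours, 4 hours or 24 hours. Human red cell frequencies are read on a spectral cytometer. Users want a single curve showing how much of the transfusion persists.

Each point on such a curve comes from dividing one cohort's mean frequency by that of the earliest cohort. Those earliest mice have already sequestered part of their dose, and with this product they are sampled in the trough. Later cohorts are bled after cells have apparently returned. Expect the curve to climb above 100% over 2–4 hours without dipping first, then approach zero by 24 hours. Using separate animals does not remove this effect.

1. Choose the product for the question. To compare red cell quality, substitute leukoreduced packed cells, which decline without a rebound to obscure clearance.
2. For whole blood, run pilot cohorts at short intervals from 1 minute. Evidence for the rebound comes from one laboratory and its size varies, so establish the timing locally.
3. Balance body weights and give everyone about one billion cells in 200 µl. Clearance appears to saturate, so an underdosed cohort will read disproportionately low.
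4. Add about 20 µl of washed fluorescent mouse red cells per dose as a shared reference. Verify their signal, because some GFP strains label only nucleated cells.
5. Measure the pool's human-to-tracer ratio, R0, before injection. This is the only reading that precedes all sequestration.
6. Sample the reference cohort at one fixed time, preferably 2–3 minutes, when less of the dose has left.
7. Measure each mouse's ratio, Rt, and calculate recovery as Rt ÷ R0. Report raw and normalized frequencies with it. If half the dose circulates at baseline, a normalized 140% means only 70% recovery.
8. Compare tracer frequencies across cohorts. Similar values support a real return of human cells.
9. When testing quality, include diamide-damaged cells as a positive control, expecting faster removal from about 4 hours.
10. Compare any fitted half-life with the observed 50% crossing, because linear fits can give about double the generally more faithful logarithmic estimate.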